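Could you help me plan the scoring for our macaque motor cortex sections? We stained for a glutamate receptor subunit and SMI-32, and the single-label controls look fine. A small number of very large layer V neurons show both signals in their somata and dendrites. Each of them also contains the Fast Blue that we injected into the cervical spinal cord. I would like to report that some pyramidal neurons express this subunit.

You can score these in the ordinary way. A few large SMI-32-positive cells can mislead when that stain is the only evidence of their identity, because it also labels some multipolar neurons that are probably interneurons. I would then ask for dendritic tracing and a neurogranin costain.

Your cells, however, carry retrograde tracer from the spinal cord, which independently identifies them as corticospinal pyramidal neurons. Confirm in single confocal planes that the subunit and tracer occupy the same cell, count each neuron once, and report pyramidal expression in that population.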